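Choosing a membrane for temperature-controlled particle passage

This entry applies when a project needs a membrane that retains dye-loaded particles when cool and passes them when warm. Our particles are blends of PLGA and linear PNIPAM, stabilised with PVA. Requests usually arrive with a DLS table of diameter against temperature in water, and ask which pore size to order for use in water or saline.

1. Remeasure the hot diameter with a direct jump from 25 to 60 °C at 10 °C/min or faster, reading after about 30 seconds. A table collected in slow steps can conceal nearly all the shrinkage, and waiting in water does not remove that history.
2. Repeat at the device's actual heating rate, temperature and concentration. A slowly warming device may never produce the small particles, and may need a faster heater.
3. Test the working medium alongside water, both promptly and after the intended residence time. Salt can keep hot PNIPAM aggregating for hours, which could block pores. How these blends behave in salt is not established.
4. Confirm recovery at 25 °C over three to five cycles, because retention depends on regaining the cold size.
5. Find the switching temperature separately, in 1 °C steps from 30 to 36 °C, because a jump cannot resolve it.
6. Shortlist pores between the cold and device-matched hot distributions, then test passage. Record rate, weighting, medium and time since heating, since the choice depends on them.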